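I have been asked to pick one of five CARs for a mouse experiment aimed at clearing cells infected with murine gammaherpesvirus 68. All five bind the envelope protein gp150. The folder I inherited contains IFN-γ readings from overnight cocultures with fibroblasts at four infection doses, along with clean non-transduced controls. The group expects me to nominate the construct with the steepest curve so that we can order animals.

My choice depends on which CAR acts on infected cells, and I cannot get that from these slopes. Higher doses also put more gp150-bearing virions in the medium. The apparent winner might simply respond best to particles, and non-transduced controls would look clean regardless.

I don't know whether these receptors behave that way, so I will test each without fibroblasts. Each well gets 50,000 T cells and purified virions at zero or 0.5–8 infectious units per cell for 24 hours. I will include an irrelevant CAR, non-transduced cells and anti-CD3/CD28. Supernatant qPCR will let me compare cocultures with virion wells at equal genome counts, but I won't rank by the difference, since the stimuli may not add.

I will instead find a day when unpermeabilised fibroblasts stain well for gp150 and rank the CARs by specific lysis of infected cells. Lower viral load would not substitute, because secreted cytokines can cause that without killing. The animal order should wait for the lysis results.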